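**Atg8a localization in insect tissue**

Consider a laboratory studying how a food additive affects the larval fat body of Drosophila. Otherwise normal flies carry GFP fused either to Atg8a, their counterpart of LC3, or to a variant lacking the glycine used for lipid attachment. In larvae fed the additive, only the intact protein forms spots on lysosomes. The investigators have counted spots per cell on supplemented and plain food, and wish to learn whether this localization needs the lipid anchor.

A spot appears when tagged protein accumulates at sites that are also open to the animal's untagged Atg8a. That native protein is still lipidated and may take the sites first. A diffuse variant could therefore be either unable to bind or simply displaced.

To distinguish these possibilities, cross each reporter into an Atg5-null background and confirm by immunoblot that lipidated Atg8a is absent. Give null and control larvae plain food, the additive or a short starvation. Starvation should induce spots only with intact reporter in controls.

For every genotype and reporter, subtract the plain-food count from the treated count. Null tissue accumulates aggregates of Ref(2)P, the fly p62, so also verify that spots lie on lysosomes.

Recruitment of both reporters in nulls shows that the anchor is dispensable. Recruitment restricted to intact reporter in controls supports a requirement, provided nulls retain the target lysosomes. If intact reporter alone responds in nulls, investigate remaining lipidation.

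This precaution rests on limited evidence from human cells. The cross reveals whether it matters in this tissue.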